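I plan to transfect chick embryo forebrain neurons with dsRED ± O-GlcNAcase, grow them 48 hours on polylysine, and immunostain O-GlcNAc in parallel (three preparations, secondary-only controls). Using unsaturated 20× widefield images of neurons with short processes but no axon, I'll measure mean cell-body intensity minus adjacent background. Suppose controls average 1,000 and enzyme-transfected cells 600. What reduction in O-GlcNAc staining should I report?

You're measuring mean intensity in widefield, which is roughly the total stain in the cell body divided by its projected area. A flatter, more spread cell would therefore look dimmer with the same amount of O-GlcNAc, so I'd ask whether spreading could take you from 1,000 to 600.

To do that alone, it would have to make the enzyme-transfected cell bodies about 1.67 times larger in area, or roughly 30% wider, with no increase in total stain. That would be a conspicuous change in shape. Young chick forebrain neurons have small, rounded cell bodies largely filled by the nucleus, which leaves limited room for such spreading. Both groups are also on the same substrate for the same time, and you're choosing cells at the same stage, before an axon forms. A few percent difference in area would move the estimate by only a few points, whereas removing O-GlcNAc is exactly what this enzyme does. I don't think spreading changes the reading.

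The images are unsaturated, local background is subtracted, and parallel staining with secondary-only controls supports a direct comparison. The calculation is (1,000 − 600) / 1,000, so report a 40% reduction in mean cell-body O-GlcNAc immunofluorescence relative to dsRED-only controls. Work out the percentage within each preparation, and give the mean and spread across the three.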